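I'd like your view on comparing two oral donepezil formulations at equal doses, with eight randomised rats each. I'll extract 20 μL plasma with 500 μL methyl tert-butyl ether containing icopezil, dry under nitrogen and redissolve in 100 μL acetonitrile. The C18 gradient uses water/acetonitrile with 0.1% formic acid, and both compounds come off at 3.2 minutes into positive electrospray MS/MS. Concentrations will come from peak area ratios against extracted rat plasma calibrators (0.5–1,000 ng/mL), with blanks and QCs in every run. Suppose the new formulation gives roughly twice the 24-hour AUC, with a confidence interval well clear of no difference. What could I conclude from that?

If this twofold result were wrong despite good blanks and QCs, I would look for something present in dosed rats but absent from spiked plasma. An absorbed excipient from one formulation could suppress ionisation, for example. However, it would have to survive ether extraction, elute at 3.2 minutes and shift donepezil relative to icopezil about twofold across much of the curve. These similar amines elute together, so suppression should largely cancel, while their different masses keep their signals separate. I think that failure is unlikely.

I would also consider a metabolite being counted as parent. The main demethylated and oxidised metabolites have different masses, so one would need to revert to donepezil during preparation, or co-elute and revert in the source. It would also have to be abundant and differ sharply between groups receiving the same drug. That is a poor explanation for a doubling.

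I would conclude that the new formulation gives about twice the systemic donepezil exposure over 24 hours in rats at this dose, most likely through greater oral bioavailability. I would report the AUC ratio with its confidence interval, and call it roughly 200% relative bioavailability if little area remains beyond 24 hours. The result alone does not distinguish better absorption from reduced first-pass loss.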